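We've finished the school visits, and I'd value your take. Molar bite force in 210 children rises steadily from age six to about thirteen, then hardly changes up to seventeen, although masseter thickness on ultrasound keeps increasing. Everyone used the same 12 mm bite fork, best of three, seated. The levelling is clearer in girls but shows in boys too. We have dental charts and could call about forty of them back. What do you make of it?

I suspect the older children aren't showing their full force. Some levelling is expected in girls, but boys usually keep gaining.

Discomfort on the fork is my first guess. Next is gape, since 12 mm opens a larger jaw less, possibly below its optimum. Before recalling anyone, load the fork to around 1,000 N, if rated for it, to exclude saturation or touching prongs. Check the charts for braces, caries and erupting second molars, and reanalyse without those children.

Then recall twenty aged ten to twelve and twenty aged fifteen to seventeen. At the first molar, compare the original fork with padded versions totalling 12, 16 and 20 mm, in random order. Extra gains in teenagers from padding suggest discomfort, and from thickness, gape. If neither helps, the plateau may be real.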